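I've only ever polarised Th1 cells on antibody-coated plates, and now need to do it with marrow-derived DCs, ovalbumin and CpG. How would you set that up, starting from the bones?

I'd grow GM-CSF DCs for a week, load them overnight with ovalbumin and CpG, then add naive OT-II cells. Unlike antibody-coated plates, this needs TCR transgenic T cells, because too few wild-type cells recognise ovalbumin.

Flush the femurs and tibias of one B6 mouse, pass the marrow through a 70 µm strainer, and seed 2 million cells per 10 cm bacteriological dish. Use 10 ml of RPMI with 10% FCS, glutamine, antibiotics, 50 µM 2-mercaptoethanol and 20 ng/ml GM-CSF. Add another 10 ml on day 3 and replace half on day 6, always with GM-CSF. On day 7 or 8, gently collect the floating and loosely attached cells, leaving the stuck macrophages. Expect roughly 5 to 10 million per dish, mostly CD11c positive.

Replate at 1 million per ml with 100 µg/ml low-endotoxin ovalbumin. After two hours, add CpG 1826 at 0.5 to 1 µM and leave overnight. Antigen goes first because maturation reduces uptake. Next day, wash twice and combine 20,000 DCs with 100,000 naive OT-II CD4 cells in 200 µl per round-bottom well, without GM-CSF. Include wells without ovalbumin, wells without CpG, and a positive control with 1 µg/ml OVA 323-339 peptide plus 10 ng/ml IL-12.

Split on day 3 of co-culture with about 20 U/ml IL-2. On day 5, restimulate for four hours with PMA, ionomycin and brefeldin A, then stain for IFN-gamma and T-bet. Expect fewer producers than on your plates, since the DCs supply the IL-12. If you simply want as many Th1 cells as possible, add IL-12 and 10 µg/ml anti-IL-4 from the start, but omit them if you're testing what CpG does.

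Save the overnight DC supernatant. If the T cells divide without making IFN-gamma, an IL-12 ELISA will show whether the CpG worked. If it did, shorten the stimulation to about six hours, because IL-12 production fades after overnight activation.

Adding CpG to the co-culture is another option, but it can stop division by inducing nitric oxide and prostaglandin E2, and extra IL-2 won't restore it. If you try that, include wells with both 40 µM L-NMMA and 10 µM indomethacin from the start, with and without CpG, since blocking nitric oxide alone rescues little. Washed DCs may behave differently, but try the same check if they give less division than the wells without CpG.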